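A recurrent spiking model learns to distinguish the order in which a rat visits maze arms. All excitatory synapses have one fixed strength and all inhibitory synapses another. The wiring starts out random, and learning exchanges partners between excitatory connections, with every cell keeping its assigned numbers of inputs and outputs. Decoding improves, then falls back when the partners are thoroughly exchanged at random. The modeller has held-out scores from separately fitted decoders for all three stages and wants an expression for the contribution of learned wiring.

A network's accuracy reflects both its excitation/inhibition balance and its wiring, so write it as A(g, W). Randomizing misleads when learning shifts g, or when rearrangement strips cells of inhibition fitted to their drive. Here, fixed strengths and connection counts preserve every cell's totals, so g stays constant and randomizing simply produces another starting network. Subtraction therefore isolates the wiring:

Contribution = A(g, W_learned) − A(g, W_random).

Use the ordinary trained-minus-randomized difference, averaged over randomizations, with an interval across seeds. A separate balance-matched control would duplicate it.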